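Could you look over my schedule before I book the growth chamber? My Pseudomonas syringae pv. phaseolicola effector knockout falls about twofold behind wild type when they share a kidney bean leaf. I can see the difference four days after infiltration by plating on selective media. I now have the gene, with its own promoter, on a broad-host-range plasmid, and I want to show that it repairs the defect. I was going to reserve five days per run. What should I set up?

Book the chamber for a full two weeks after infiltration. A plasmid can give no detectable rescue at day 4, little or none at day 7, and apparently complete rescue by day 14, even with the gene's own promoter. A five-day booking could lead you to discard a working construct.

1. From your wild-type growth curve, pick harvests in rapid growth, at the start of the plateau and late in the plateau, when leaves show symptoms. For bean at 5 × 10⁴ CFU/ml, that means days 4, 7 and 14. Commit now to the last as your primary endpoint, and sow accordingly.

2. Keep your promoter. A constitutive one may not rescue, and strong expression can handicap even wild type.

3. Prepare separate 1:1 mixtures of wild type with the knockout, the complemented knockout and the empty-vector knockout. Plate the inocula. Sample every mixture at every harvest, with at least three replicates in each of three experiments, and score plasmid retention as you go.

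4. Calculate the competitive index, CI = (test/wild type in the leaf) ÷ (test/wild type in the inoculum), and run your statistics on log CI.

5. For each day, confirm that the knockout is still attenuated. If the complemented CI is not significantly higher, you have no detectable rescue. If it is higher but below 1, rescue is partial. If it is higher and indistinguishable from 1, it is consistent with full rescue. Show confidence intervals so readers can judge the precision.

6. If rescue never appears, compete wild type carrying the construct against plain wild type in leaves and rich medium. A cost confined to leaves suggests an infection-specific effect, while a cost in medium suggests general burden. Then consider independent deletions and a single chromosomal copy.

This schedule rests on very few effectors, and the cause of the lag is untested. Your own time course will show whether it suits your gene.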